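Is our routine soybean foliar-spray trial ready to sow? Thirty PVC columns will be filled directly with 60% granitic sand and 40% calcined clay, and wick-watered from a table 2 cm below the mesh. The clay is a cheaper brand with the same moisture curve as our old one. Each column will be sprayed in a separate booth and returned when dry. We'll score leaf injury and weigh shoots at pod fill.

Spray drift would be the usual objection, and your booth takes care of it.

I would still hold off, because two choices rest on the assumption that a component does only its obvious job. A part can matter to growth when its handling function isn't needed, and products that match physically can differ biologically. Untreated controls then stop representing healthy plants.

You have no sleeves, presumably because you won't extract roots. Soybean in this setup is stunted and shallow-rooted without them, for reasons still unknown, so you would be judging the spray on plants already held back. The matching moisture curve doesn't clear your clay either. Some calcined clay wicks well but produces necrotic leaf spots and early death, which could mask spray injury or be blamed on it.

Make two changes before sowing. Fit polyethylene tubing inside all thirty rooting pipes and any border pots, with the bottom left open so that mix and mesh stay in contact. Then grow unsprayed soybean to maturity in a few lined columns of the cheaper brand, watching for spots and premature death. If you can't wait for that, sleeve the pipes and use a clay already known to carry healthy soybean to maturity.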